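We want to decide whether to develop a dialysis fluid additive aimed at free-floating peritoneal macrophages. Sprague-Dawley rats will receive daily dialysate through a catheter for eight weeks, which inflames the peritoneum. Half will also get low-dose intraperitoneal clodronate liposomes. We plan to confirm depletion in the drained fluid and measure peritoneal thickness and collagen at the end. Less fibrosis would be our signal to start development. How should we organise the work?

First establish which macrophages you are removing, since your choice of target depends on it. In C57BL/6 mice, a mere 0.0625 mg of Liposoma liposomes clears cavity residents and most Kupffer cells within a day. The liver refills with TIM4-negative cells that appear to be monocyte-derived, and the omental TIM4-positive share later drops. Inflamed rats may respond differently, but drained fluid cannot tell you.

Give three or four dialysed rats your intended dose and an equal number PBS. After 24 hours, count total and TIM4-positive macrophages in lavage, liver and omentum, using reagents validated for rat. Repeat after repopulation, retaining TIM4-negative cells among the Kupffer cells. At eight weeks, use lineage tracing if omental origin matters, because in mice monocyte-derived cells there gain TIM4 by about that long after inflammation.

If fibrosis falls, try restoring purified, traceable cavity macrophages after dosing stops. That might help locate the effect, although in depleted mice donors also colonise the omentum, so track them.

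Run the pilot now, and make development of the additive conditional on independent evidence for the cavity cells.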